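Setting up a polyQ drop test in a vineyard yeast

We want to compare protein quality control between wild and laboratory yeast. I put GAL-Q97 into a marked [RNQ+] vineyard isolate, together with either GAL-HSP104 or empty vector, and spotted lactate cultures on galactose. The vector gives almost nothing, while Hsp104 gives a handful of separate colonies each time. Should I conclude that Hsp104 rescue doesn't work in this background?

Plating uninduced cells and ignoring lone colonies is standard, but it misses suppressors that turn on together with Q97. Aggregates form within hours, so Hsp104 can look this feeble in laboratory strains too. Count your colonies against vector, because a repeated excess already suggests rescue, probably through gradual Rnq1 seed loss.

Then try inducing before you plate. Grow several fresh transformants from one stock in selective lactate at 30°C. Put an aliquot of each into selective 2% galactose overnight, keeping the lactate cultures going. Spot both at matched densities, in tenfold steps, on selective galactose and glucose. Rescue means consistently even growth of preinduced Hsp104 cells while preinduced vector remains inhibited. The vector may also look weaker on glucose, having lost cells overnight.

The timing isn't established for your isolate, so run the laboratory strain alongside and vary the duration if necessary, without passaging for days. Finally, retransform and check Q97 expression to exclude enriched escapers, and compare soluble and pelleted Rnq1 to see whether the prion is being lost.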